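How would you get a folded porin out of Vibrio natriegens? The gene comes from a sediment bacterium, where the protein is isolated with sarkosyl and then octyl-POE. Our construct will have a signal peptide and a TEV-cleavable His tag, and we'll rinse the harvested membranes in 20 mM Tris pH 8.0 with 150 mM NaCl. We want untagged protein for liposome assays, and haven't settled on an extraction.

You might fear carry-over from this host's salty medium, but rinsing the membranes takes care of that.

Be more careful with the ready-made recipe, which has two stages and was developed in different membranes. After a change of host, a first stage that used to be harmless can leave the target resistant to the second. Copying the sarkosyl stage could therefore cost you usable porin, and persuade you that V. natriegens can't fold it.

This can happen in E. coli, where a foreign porin that extracts from untreated membranes stays insoluble in the same detergent after sarkosyl. Only one protein supports the warning and its cause is unknown, so your host needs its own test.

Divide a little membrane into pretreated and untreated portions, and try octyl-POE, 1% SB3-14 and 5% Elugent on each. Blot equivalent amounts of every supernatant and pellet, wash included. Check cleavage in each detergent, since SB3-14 can abolish TEV activity. Keep sarkosyl only if recovery is good. Otherwise, start from total membranes in 5% Elugent overnight at 4 °C, spin at 100,000 × g for an hour, dilute fourfold for nickel binding, and judge folding after purification.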